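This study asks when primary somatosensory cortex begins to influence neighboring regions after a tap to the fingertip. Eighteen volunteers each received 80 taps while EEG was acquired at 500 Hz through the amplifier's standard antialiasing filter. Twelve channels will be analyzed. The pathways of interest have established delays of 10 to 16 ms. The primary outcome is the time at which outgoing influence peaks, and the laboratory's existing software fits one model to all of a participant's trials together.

The acquisition rate is 500 Hz, so eight lags cover the longest delay of 16 ms. Joint fitting with the General Linear Kalman Filter becomes unreliable at around 1000 Hz and above with customary adaptation constants, where rapid updating and additional lags can produce false connections that hide the driver. These recordings are already at the rate one would downsample to. Their delays are known and span several samples, and averaging separate trial fits would postpone the peak we intend to time. We will therefore use the existing joint fit.

The order will be eight, and both adaptation constants will be 0.02. From the lag coefficients we will calculate A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/500). Influence from j to k will be |A_kj|² / Σ_m |A_km|², averaged over the analysis band and summed over receiving channels to locate the peak.

Routine validation will include bootstrapping the source's lead over the next strongest channel across participants, comparing latency with physiology, and repeating the fit with adjacent orders and constants up to 0.05.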